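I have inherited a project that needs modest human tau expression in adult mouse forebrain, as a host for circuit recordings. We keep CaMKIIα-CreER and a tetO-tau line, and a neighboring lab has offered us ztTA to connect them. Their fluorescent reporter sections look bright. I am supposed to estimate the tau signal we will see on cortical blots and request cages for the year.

Those sections show that ztTA worked in their cross. Mine needs excision, tTA production and activation of a different responder, and any one failure could leave me with no human tau.

The closest guide I have is neuronal CreER with tetO-APP. There, ztTA can be silent despite its CAG promoter, whereas ROSA-LNL-tTA roughly doubles or triples total APP. That evidence is thin and may not transfer to tau. I will start with ROSA-LNL-tTA and try the gift alongside it, without promising a fold increase for either.

For now I will request pilot cages only. Each converter needs about four induced triples, four untreated triples to reveal leak, and four converter-plus-responder mice. Responder-only and nontransgenic groups can be shared. After checking tamoxifen tolerance, I will induce at eight weeks and collect cortex two weeks afterward.

A human-specific tau antibody and a positive lysate will tell me whether anything is made. With an antibody that recognizes both species equally, I will then divide tau/GAPDH by the nontransgenic mean. If human tau is missing, I will examine excision and tTA RNA.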